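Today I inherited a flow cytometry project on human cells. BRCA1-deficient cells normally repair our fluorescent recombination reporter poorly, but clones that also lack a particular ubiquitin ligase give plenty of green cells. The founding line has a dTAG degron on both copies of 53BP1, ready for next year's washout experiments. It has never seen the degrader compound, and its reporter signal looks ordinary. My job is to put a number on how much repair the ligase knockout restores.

Before calculating anything, I have to count three genetic changes in these clones. A degron fusion can leave much less protein even without its inducer, and losing 53BP1 is a known way to restore recombination in BRCA1-deficient cells. The founder could look fine on a fraction of its usual supply while the mutant is substantially rescued. Having the fusion in every clone gives me no protection against that.

Here is my order of work.

1. I will compare 53BP1 in tagged and untagged cells without degrader, at matched cell cycle stages. The antibody must recognize 53BP1 itself so that I can see both forms. Losses of around tenfold are possible with degrons, but I cannot predict this fusion's behavior.

2. I will run the reporter in the untagged double mutant and the tagged BRCA1 single mutant. These matter most. Then I will fill out all eight lines: parent, each single mutant and double mutant, with and without the tag.

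3. For each background separately, I will calculate the ligase effect as the green fraction in the double mutant minus that in the BRCA1 single mutant. Error bars will come from independent cultures.

4. If repair returns in untagged cells, I can credit the knockout. If the tagged single mutant already repairs better than its untagged counterpart, the fusion is a suppressor. If both changes are needed, I will report them jointly.

5. Should dosage look responsible, restoring normal 53BP1 expression ought to reverse the rescue, and partial knockdown in untagged cells ought to reproduce it.

A negative result in untagged cells would not exclude the ligase from the mechanism. Its other substrates could accumulate and block repair another way, so I would retest with any such route disabled. And if both abundance and mutant phenotypes are unaffected by the tag, I can analyze the existing files as planned.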